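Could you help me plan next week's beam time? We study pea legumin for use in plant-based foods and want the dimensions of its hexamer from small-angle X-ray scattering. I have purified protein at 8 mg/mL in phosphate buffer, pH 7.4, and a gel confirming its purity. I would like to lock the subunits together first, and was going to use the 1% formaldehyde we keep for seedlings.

Use BS³ instead. Your seedling fixative can aggregate purified protein within 10 minutes, making legumin look oversized, whereas 1-10 mM BS³ usually leaves scattering intact for up to an hour. Add it freshly dissolved at 1 mM, wait 30 minutes, and quench with 20-50 mM Tris, pH 8. If only formaldehyde will do, limit it to 0.1% for 10-20 minutes and quench with 500 mM Tris. Legumin may behave differently, so measure an untreated portion too, and reject treatments that lift the background-subtracted curve below about 0.5 nm⁻¹.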